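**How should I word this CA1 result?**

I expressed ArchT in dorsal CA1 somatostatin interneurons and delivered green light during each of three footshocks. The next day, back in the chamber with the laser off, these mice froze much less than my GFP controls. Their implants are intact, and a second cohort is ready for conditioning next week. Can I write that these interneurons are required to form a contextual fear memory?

**Best answer**

Not yet, because the memory may appear when you silence those cells again. Silencing disinhibits some pyramidal cells and probably favors their recruitment into the memory. The chamber alone may then fail to reactivate them.

Test your next cohort in both the training chamber and a distinctly novel one. Somatostatin silencing can evoke freezing somewhere new, but other manipulations may restore it only where training occurred.

1. Before conditioning, record three minutes off and three on to see whether silencing itself causes freezing.
2. Add ArchT mice that are shocked without light. They should show no rise when illuminated later.
3. About 24 hours after training, place each tethered mouse in one chamber without shocks, counterbalancing which comes first.
4. Record two minutes off, three on, and two off, using the training fibers, wavelength, and power. Any rise should begin within about a minute and subside after the light ends. Repeat in the other chamber.
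5. Run your laser-off test in the training chamber afterward, or counterbalance its position.
6. For each mouse and chamber, subtract percent freezing in the first off period from percent freezing under light. Compare this change with identically shocked and illuminated GFP controls, and plot 30-second bins.

A reversible rise in either chamber that depends on light-shock pairing means a memory formed but natural cues retrieve it poorly. That memory need not include the context, since silencing could itself be the cue. A rise only in the training chamber suggests retrieval needs both silencing and context. Read that chamber cautiously, because natural recall can mask a rise and silencing can disrupt recall. A rise without pairing suggests a direct behavioral effect.

Poor recall everywhere, with verified silencing and controls that learned, fits impaired formation or consolidation without proving it. Results are mixed across labs, so check this in your own preparation.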